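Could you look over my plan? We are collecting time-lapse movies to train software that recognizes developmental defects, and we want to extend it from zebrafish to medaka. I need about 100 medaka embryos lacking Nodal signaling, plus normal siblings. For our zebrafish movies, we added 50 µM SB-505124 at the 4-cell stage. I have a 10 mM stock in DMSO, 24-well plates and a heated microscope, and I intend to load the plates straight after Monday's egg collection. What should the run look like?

Movies of Nodal deficiency come from embryos that lose the signal before it patterns them, yet survive long enough to show the consequences. Dosing at the 4-cell stage achieves this in zebrafish. Medaka given SB-505124 before the blastula stage disintegrate, for unknown reasons, so your most important change is to delay the drug.

1. Separate the eggs with forceps and leave the chorions on.
2. Raise them at 28 °C in drug-free medium containing 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4. Distribute them into your plates.
3. Wait for the blastula, stages 10–11, about 6–8 hours after fertilization. Confirm this under the microscope and set aside younger embryos. Do not wait for gastrulation, because Nodal will already have acted.
4. Add SB-505124 to 7.5 µM and leave it in. This is enough despite the tough chorion. Stock volume equals final volume times final concentration divided by stock concentration, so use 0.75 µL of your stock per mL. Give control siblings the same amount of DMSO.
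5. Image every 5 minutes at 28 °C, from about 8 to 45 hours after fertilization.
6. Assign labels from late segmentation onward, since the yolk, oil droplets and filaments obscure earlier defects. Expect intact embryos with missing somites, severe central nervous system defects and often cyclopia. Count disintegrated embryos separately and keep them out of the Nodal training class.

If only treated embryos fall apart, check their stage at dosing first. If they survive with mild defects, adjust the concentration and keep the blastula start.

These conditions come from one strain in one laboratory and may not be optimal for yours. Before the full run, cross a few starting stages with a few doses, scoring survival and defects separately. Use the stage that preserves survival and the lowest dose that gives consistent defects.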